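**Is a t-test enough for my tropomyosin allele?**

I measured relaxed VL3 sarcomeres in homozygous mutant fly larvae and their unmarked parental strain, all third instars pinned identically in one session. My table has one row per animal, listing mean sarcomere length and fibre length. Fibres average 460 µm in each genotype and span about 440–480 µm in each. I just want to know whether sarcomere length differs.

Yes, run Welch's t-test on those rows and report the difference with its confidence interval. Trouble arises when genotypes differ in size, because larger third instars tend to have longer sarcomeres. You would then restrict one muscle to a shared fibre-length window, such as 400–500 µm. Your fibres already match, so no correction is needed. Labs disagree about the size trend, which you can check by plotting your two columns. Tubby shortens sarcomeres, but your control is unmarked. Reduced contraction can lengthen them, which matters only if you go on to propose a mechanism.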